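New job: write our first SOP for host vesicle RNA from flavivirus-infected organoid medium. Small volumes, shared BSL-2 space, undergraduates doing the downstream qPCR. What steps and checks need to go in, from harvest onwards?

Build the SOP around one handover: trained staff do everything through validated inactivation, and undergraduates receive only purified RNA. First get biosafety approval for your strain at BSL-2, since several flaviviruses require BSL-3.

- Harvest: collect 0.5 to 1 mL at a fixed time, recording viability and titre. Include mocks and organoid-free medium with matrix.
- Clearing: spin at 300 g for 5 minutes and 2,000 g for 10, using sealed rotors opened in the cabinet. Store at -80°C and thaw once.
- Virion removal: add RNase A to 1 U/mL, without detergent, then heat at 56°C for an hour, mocks included. Heat opens virions to digestion while surviving vesicles shield their RNA. Spin out denatured protein at 3,000 g for 15 minutes at 4°C.
- Isolation: precipitate with ExoQuick-TC and drain thoroughly. Alternatively, use small size exclusion columns, concentrating as needed, or CD63/CD81 capture if virion carryover persists. Treat all products as infectious.
- Inactivation: promptly add three volumes of TRIzol LS for the validated time, disinfect tubes and sign them out. Keep this waste away from bleach.
- Extraction: add cel-miR-39 after lysis, include a blank and elute in 15 µL.
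- qPCR: run triplicates with no-RT, no-template and positive controls in a separate clean area. Repeat if replicates span over 0.5 cycles, and flag spike-in shifts over one cycle.

Add cabinet booking, spill and exposure procedures, and pregnancy advice for Zika. Virion removal suits West Nile but is uncertain for other flaviviruses and organoids, so check pellets with and without it by plaque assay, viral RT-PCR and host RNA recovery. Before release, pilot the SOP on mock medium, checking particle counts, CD81, calnexin and RNase protection with and without detergent, then have a student follow the qPCR section unaided.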